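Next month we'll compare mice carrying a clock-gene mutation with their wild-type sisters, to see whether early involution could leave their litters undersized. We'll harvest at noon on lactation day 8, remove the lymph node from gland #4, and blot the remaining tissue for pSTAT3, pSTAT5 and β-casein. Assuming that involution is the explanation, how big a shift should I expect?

Possibly none. You're predicting a local reading from a deficit in combined production. When producers can stop one at a time, the loss needn't be shared evenly, and any given producer may show no trace of it. Your lysate represents #4, while the litter depends on all five pairs. Flat bands could therefore persuade you that the glands are fine when some have already regressed.

For reasons not yet understood, the #3 glands on the chest can involute while that animal's #4 keeps normal STAT signals and strong casein staining. How often this happens is unknown.

Treat both as main samples. Freeze muscle-trimmed #3 separately from #4, and fix the opposite glands for alveolar counts and cleaved caspase-3. Blot each position beside its own wild-type counterpart. Higher pSTAT3 and lower pSTAT5, with cell death and alveolar loss, establish involution in that gland whatever the other shows.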